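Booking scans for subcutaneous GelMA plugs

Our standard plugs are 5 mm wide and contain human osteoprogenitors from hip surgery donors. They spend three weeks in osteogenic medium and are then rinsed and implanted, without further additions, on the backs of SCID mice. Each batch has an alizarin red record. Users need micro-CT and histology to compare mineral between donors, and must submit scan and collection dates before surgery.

Most people would book week 8, expecting the mineral to build. Without BMP-2, it can instead resorb, leaving little or none from about week 5.

1. Check whether any schedule you copy used BMP-2. Only arms without it match our plugs.
2. Book scans for weeks 1, 2 and 3, and collect by week 3, while mineral should still be detectable.
3. Give supersaturated calcium and phosphate for the first three days of induction, and scan before surgery. This helps secure early visibility but does not promise persistence.
4. Add BMP-2 at implantation if mineral must last. Verify its origin when comparing donors, because host cells and chemical precipitation can both contribute.
5. Pilot weekly scans through week 5 with a fixed threshold and hydroxyapatite phantom, since the timing is thinly documented and may vary by donor.
6. Multiply mineralized volume by mean mineral density and divide by that plug's baseline value. End before this retention falls substantially, and confirm mineral histologically so that you are not relying on CT alone.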